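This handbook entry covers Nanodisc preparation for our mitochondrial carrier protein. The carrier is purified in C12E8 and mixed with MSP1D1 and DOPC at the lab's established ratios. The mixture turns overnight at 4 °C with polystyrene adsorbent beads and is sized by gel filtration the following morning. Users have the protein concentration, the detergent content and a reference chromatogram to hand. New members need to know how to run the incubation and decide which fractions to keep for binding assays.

The peaks on these chromatograms arise as beads gradually adsorb detergent, leaving lipid and scaffold to gather around the carrier over several hours. DOPC stays fluid throughout a night in the cold room.

Low temperature does become a problem when methyl-β-cyclodextrin is the removal agent. It captures detergent so quickly that cold lipid apparently cannot keep pace, and such reactions need 10–15 minutes at about 30 °C. Our procedure uses beads, so that abrupt removal does not occur. Carry on at 4 °C as usual.

1. Wash the beads with methanol, then thoroughly with water, and finally with buffer. Keep them wet, because washing clears contaminants and dried beads adsorb poorly.
2. Combine carrier, scaffold and solubilised DOPC at the established ratios, and leave them on ice for about an hour. This allows the components to mix before any detergent is withdrawn.
3. Add damp beads in the usual amount for the detergent load, commonly 0.5–0.8 g per ml. Count the detergent in the lipid stock as well, since too few beads leave some behind.
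4. Rotate gently overnight at 4 °C. Movement keeps the beads suspended, the long incubation lets adsorption finish, and the cold protects the carrier.
5. Draw the liquid off the beads and centrifuge it at 100,000 × g for 20 minutes at 4 °C. This keeps fragments and large aggregates off the column.
6. Perform gel filtration in cold buffer containing no detergent, which would otherwise disrupt the discs. Record absorbance at 280 nm and compare the peak's position and width with the reference.
7. Run the fractions on a gel and keep those in which carrier and scaffold travel together ahead of the empty discs. Absorbance alone cannot show which proteins a peak contains.
8. Check ligand binding in the pooled material, because a particle of the right size does not prove that the carrier is functional.

If a batch departs from the reference, examine the lipid ratio, bead capacity and quality of the starting protein first.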